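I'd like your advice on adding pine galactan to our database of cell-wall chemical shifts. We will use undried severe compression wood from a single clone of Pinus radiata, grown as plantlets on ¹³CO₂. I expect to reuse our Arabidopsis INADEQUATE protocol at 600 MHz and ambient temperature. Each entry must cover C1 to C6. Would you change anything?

Yes, because that protocol suits mobile primary-wall galactan and will leave your pine entries mostly empty. Collect opposite wood as well, and measure both tissues alike by cross-polarisation proton-driven spin diffusion with 30 ms mixing.

Normalise to cellulose at 89 ppm, then take the opposite-wood slices away from the compression-wood ones at 78.5 ppm (4-linked galactose) and 69.5 ppm (terminal galactose). This recovers all six shifts for each, without measuring abundance. Alter the normalisation a little, and deposit the complete patterns whose positions hold steady.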